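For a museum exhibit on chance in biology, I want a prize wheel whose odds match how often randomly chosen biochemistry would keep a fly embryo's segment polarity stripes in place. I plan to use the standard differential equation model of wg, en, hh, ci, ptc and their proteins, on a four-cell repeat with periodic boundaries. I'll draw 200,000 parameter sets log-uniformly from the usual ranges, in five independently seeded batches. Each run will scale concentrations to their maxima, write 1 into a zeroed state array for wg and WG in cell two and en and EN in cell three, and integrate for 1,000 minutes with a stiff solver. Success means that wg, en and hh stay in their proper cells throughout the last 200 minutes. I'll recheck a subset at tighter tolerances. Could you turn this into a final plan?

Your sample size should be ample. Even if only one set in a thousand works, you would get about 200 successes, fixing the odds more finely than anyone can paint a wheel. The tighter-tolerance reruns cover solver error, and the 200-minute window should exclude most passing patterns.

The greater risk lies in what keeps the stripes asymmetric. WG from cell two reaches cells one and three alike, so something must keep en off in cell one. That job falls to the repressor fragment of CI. What protects cell one in the first minutes, before any repressor has been made? In your array nothing does, while WG is already at its maximum. A network with several stable states can lock in that early mistake, and a longer run would not undo it. Embryos already express ci and ptc when the en stripes appear, so the zeros risk rejecting biochemistry that would hold real stripes. Only running both starts will tell you how much this matters.

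For each parameter set, solve for the steady state of ci, CI, its repressor fragment, ptc and PTC in one cell without EN or HH. Put those values in cells one, two and four, leave them at zero in cell three, and seed wg and en as planned. Run your five batches from both this start and the zeroed one, with the same scoring and tolerance check. Make the wedge 360 degrees times the success fraction from the equilibrated start, and give both fractions in the caption.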